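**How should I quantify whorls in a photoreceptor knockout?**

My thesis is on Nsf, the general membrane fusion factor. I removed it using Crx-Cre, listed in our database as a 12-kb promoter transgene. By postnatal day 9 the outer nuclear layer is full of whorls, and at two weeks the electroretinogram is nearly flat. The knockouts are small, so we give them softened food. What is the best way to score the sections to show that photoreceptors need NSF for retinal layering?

**Best answer:** No scoring scheme can establish that from these mice. Your transgene is also active in retinal pigment epithelium (RPE) and brain, where NSF is needed as well. Small pups point to trouble beyond the eye, and a flat electroretinogram cannot identify the tissue responsible.

Remake the knockout with the 219-kb BAC-Crx-Cre, confirming the construct with whoever supplies it. Use a tdTomato cross to check that photoreceptors fluoresce while RPE stays dark, and note any bipolar labeling. Then breed Cre-positive flox/+ animals to flox/flox partners, keeping Cre-negative flox/flox littermates for comparison.

Show NSF loss on sections, as whole-retina blots may miss it. Repeat your day 9 histology, adding electron microscopy of basal bodies, cilia, and early discs. Follow with recordings near day 15 and sections near day 17.

If the layers are now orderly but outer segments fail, your thesis is about outer segment formation. That would not prove the RPE caused your whorls. That explanation remains untested, and the lines could also differ in Cre timing or efficiency.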